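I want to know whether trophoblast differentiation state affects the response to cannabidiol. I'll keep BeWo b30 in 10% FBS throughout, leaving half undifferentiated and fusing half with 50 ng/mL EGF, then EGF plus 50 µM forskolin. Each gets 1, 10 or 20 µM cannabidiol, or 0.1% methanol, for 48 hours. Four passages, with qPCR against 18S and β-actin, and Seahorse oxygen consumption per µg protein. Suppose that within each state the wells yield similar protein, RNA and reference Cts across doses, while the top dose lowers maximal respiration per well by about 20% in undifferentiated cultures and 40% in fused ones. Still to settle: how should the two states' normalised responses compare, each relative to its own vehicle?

My first thought is that 20 µM cannabidiol for 48 hours could kill cells, so that lower respiration simply means fewer survivors. To explain these results, though, it would have to remove roughly a fifth of the undifferentiated material and two fifths of the fused material. Losses that large should show in protein and RNA yield. Reference Cts say little if I load equal RNA, and dead syncytium might leave some protein attached, but it would be unlikely to preserve RNA yield too. With 10% serum also binding much of the drug, I don't think cell loss explains the decline.

Next I wonder whether fusion distorts the denominator, since it can change both protein per well and mitochondrial content per µg. That matters for absolute rates, but a baseline difference cancels when I divide each state by its own vehicle. To erase the gap, cannabidiol would have to lower protein by about 25% in fused wells while leaving it unchanged in undifferentiated ones, and protein is steady across doses in both.

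I also have to remember that the fused cells have received EGF and forskolin, which affect metabolism as well as fusion. Their vehicle wells share that treatment, so the calculation holds. It just means that the state I am describing is EGF/forskolin-induced differentiation, without isolating fusion itself as the cause.

I therefore expect the normalised responses to match the per-well ones. At 20 µM, maximal respiration per µg protein should be about 0.80 of vehicle in undifferentiated cultures and 0.60 in fused cultures, a proportional loss roughly twice as large after differentiation. I would test that as a state-by-dose interaction on log rates, blocked by passage, and read it as reduced respiratory capacity in retained cells, with the differentiated cultures more affected at that dose.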